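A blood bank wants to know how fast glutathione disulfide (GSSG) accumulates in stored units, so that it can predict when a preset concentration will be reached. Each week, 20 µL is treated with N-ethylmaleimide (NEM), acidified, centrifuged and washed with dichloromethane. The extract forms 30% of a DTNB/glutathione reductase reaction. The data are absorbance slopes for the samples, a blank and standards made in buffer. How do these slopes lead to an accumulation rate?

Cycling gives a slope v = b + akC, where b is the blank, k the response in clean buffer, C the GSSG concentration and a the fraction of enzyme activity surviving carryover. Buffer standards supply only k, so (v − b)/k equals aC.

After dichloromethane, a is about 0.5, probably because dissolved solvent inhibits the reductase. Every concentration, and hence the accumulation rate, is halved, and the predicted crossing comes too late. Identically processed standards supply ak and remove this bias, but the signal stays halved.

Recovering signal requires a near 1. Chloroform and ethyl acetate lower it further, whereas 1-octanol, being barely soluble in water, retains about 95% of the rate.

The NEM must still go. Five volumes of octanol remove about 80%, leaving 0.2ⁿ after n rounds, so three rounds reduce 2 mM to about 16 µM.

Therefore shake with five volumes three times, two minutes each, spinning and discarding the upper layer. Neutralize without evaporating. Calculate C = (v − b)/(ak) using processed standards, correct for dilution, and fit against storage time.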